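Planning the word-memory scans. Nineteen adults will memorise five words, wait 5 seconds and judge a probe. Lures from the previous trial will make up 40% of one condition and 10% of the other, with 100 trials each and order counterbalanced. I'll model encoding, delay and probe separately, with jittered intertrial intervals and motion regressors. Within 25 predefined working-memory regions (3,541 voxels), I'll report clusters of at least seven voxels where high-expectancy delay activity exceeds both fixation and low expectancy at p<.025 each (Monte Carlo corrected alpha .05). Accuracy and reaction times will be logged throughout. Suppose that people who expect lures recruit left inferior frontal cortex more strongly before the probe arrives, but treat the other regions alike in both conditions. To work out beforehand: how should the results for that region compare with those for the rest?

I'm measuring a blood oxygenation response that peaks about five seconds late, so delay and probe signals overlap. Could reactions to the more frequent lures masquerade as anticipation? Without any anticipation, that would require probe activity to leak into the delay estimate. The conditions differ by 30 percentage points in lures, so a rough leakage of 10 to 20% would contribute only 3 to 6% of the extra response to a lure. With the probe modelled separately, that is probably small, and I can check it using non-lure trials, since nobody knows the probe type during the delay.

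Could ordinary maintenance make every region pass? It would lift them above fixation, but it cancels between conditions, and I require both contrasts. The cluster correction keeps chance findings uncommon.

Under the stated supposition, I expect a left inferior frontal cluster of at least seven voxels with high-expectancy delay activity above both fixation and low expectancy, provided the effect is large enough for nineteen participants. The other regions may be active during the delay, but should show similar activity in both conditions and yield no qualifying clusters. To claim that the regions differ, I would test the region-by-expectancy interaction using the predefined regions.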